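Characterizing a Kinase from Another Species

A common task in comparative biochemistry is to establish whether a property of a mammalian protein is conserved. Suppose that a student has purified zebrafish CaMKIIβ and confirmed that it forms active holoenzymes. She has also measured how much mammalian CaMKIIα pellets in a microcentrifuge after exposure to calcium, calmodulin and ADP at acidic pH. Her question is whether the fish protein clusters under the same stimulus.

The force must suit the isoform. A 16,000 × g spin collects α clusters but misses most mammalian β clusters, which are probably smaller or looser. The student should clear her stock at 100,000 × g for 45 min, induce clustering, and centrifuge at 100,000 × g for 30 min, with both spins at 4 °C. Clustering appears as a rise in pellet/(pellet + supernatant) over an identically spun, non-induced control. These conditions are not established for the fish protein, so she should test both forces side by side.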